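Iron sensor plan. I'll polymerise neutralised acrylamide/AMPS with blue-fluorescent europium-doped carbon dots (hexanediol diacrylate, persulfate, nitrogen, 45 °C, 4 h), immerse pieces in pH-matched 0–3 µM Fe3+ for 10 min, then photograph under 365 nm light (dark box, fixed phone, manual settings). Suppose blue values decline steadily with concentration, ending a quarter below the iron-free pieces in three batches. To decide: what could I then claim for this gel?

I could claim that the gel gives a reproducible, concentration-dependent response to Fe3+ over 0–3 µM in pH-matched solutions, readable by phone after 10 minutes, with about a 25% fall in blue value at 3 µM.

Could persulfate radicals have dimmed the dots or shifted their colour during polymerisation? They might, but that happens before any iron is added and is shared by every piece in a batch, including the iron-free ones. It would matter if it left too little blue emission to measure or destroyed the response to iron, and a steady decline in three batches would show that neither had happened. Because I am calibrating the finished gel, its brightness and colour need not match those of the free dots. Matched pH and fixed imaging also exclude acidity and automatic exposure as causes of the trend.

I would plot blue value relative to each batch's iron-free pieces against concentration, show the between-batch spread, and present that as the gel's calibration for Fe3+ standards.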